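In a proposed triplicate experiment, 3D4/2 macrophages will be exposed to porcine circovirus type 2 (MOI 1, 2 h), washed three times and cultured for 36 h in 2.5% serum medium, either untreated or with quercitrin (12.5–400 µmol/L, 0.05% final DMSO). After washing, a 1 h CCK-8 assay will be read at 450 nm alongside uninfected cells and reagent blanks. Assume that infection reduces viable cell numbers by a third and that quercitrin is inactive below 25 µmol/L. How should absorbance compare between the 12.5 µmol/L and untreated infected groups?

Your readout relies on cells being the only meaningful source of WST-8 reduction, with similar activity per viable cell in the groups compared. Adherent 3D4/2 cells suit the assay, but quercitrin is a reducing flavonoid and could generate colour directly, which ordinary reagent blanks would miss. Here, though, you wash before adding the reagent. Even a rough 1–5% carryover would leave only about 0.1–0.6 µmol/L, too little to compete appreciably with an hour of cellular reduction.

DMSO could also shift viability if the untreated wells lack it. However, 0.05% is roughly a tenth of the level at which effects usually become noticeable in established cell lines. Even over 36 hours in reduced serum, it is unlikely to produce a shift beyond normal well-to-well scatter, let alone offset the loss of a third of the cells.

Given that quercitrin is inactive at this dose, you should see essentially the same absorbance in the 12.5 µmol/L and untreated infected groups. After blank subtraction, both should be at roughly two thirds of the uninfected value.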